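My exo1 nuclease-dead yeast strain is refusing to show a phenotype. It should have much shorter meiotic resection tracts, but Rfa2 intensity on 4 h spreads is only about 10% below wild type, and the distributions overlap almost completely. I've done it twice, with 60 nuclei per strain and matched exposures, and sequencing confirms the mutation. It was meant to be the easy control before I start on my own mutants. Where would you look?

I'd suspect the readout before the strain. Losing Exo1 nuclease activity roughly halves meiotic tracts, from about 800 nucleotides to under 400, but Rfa2 staining needn't follow. Rad51 and Dmc1 occupy much of that DNA, and total signal also depends on how many breaks are awaiting repair.

Check your images for large Rfa2 clumps in DAPI-poor regions too. These form even in rad50S cells, which make breaks but cannot resect them, so they could keep a resection mutant bright. I don't know whether your exo1 strain makes them. If it does, score them separately in both strains and exclude them from the intensity measurement, keeping the nuclei.

Timing is another likely contributor. At 4 h, some nuclei may still carry replication-associated RPA, and a small shift between cultures could mask a difference. Reanalyze your images for background-subtracted intensity per chromosomal focus, checking for saturation and matching nuclei by Zip1 stage if you have it. More numerous but dimmer foci would explain the similar totals.

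The deciding experiment is to measure the DNA. Collect both strains at 0, 3, 4 and 5 h and run a Southern blot at a strong hotspot, such as HIS4LEU2 if you have it. The mutant's break fragments should form a tighter, slower-migrating smear. A sae2 deletion or rad50S strain provides a useful unresected reference. Restriction-protection qPCR at several distances from a hotspot is an alternative, though the signal is small, and S1-seq gives full length distributions.

If the tracts also look normal, check that the diploid you sporulated carries the mutation on both homologs. If they're short, your control works, and I'd use that assay for your own mutants.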